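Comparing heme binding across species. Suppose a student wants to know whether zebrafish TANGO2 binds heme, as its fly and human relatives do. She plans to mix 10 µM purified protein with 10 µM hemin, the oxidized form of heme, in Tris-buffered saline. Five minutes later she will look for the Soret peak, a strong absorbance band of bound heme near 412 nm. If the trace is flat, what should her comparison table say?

The entry should wait. A bacterial relative, Shewanella oneidensis HtpA, needs over four hours to show this peak without reductant, while 5 mM dithiothreitol (DTT) hastens and enlarges it. Whether the fish protein behaves similarly is unsettled, but if it does, a five-minute scan would miss real binding.

She should incubate mixtures with and without 5 mM fresh DTT at 20 °C in darkness, scanning immediately, at 30 minutes and hourly for six hours. From each buffer-corrected spectrum, she subtracts matching, equally aged hemin-only and protein-only spectra. She fills in the table from that series.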